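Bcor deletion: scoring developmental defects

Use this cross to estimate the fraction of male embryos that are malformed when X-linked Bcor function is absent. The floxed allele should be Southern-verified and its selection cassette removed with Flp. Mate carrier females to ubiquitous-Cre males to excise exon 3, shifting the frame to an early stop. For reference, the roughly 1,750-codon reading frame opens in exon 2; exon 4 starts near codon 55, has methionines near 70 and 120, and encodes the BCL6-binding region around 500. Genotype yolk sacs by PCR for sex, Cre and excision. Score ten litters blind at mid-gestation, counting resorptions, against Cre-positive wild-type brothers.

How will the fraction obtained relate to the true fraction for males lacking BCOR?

The fraction will probably underestimate the true one, perhaps badly, because this deletion is unlikely to remove all BCOR function.

The frameshift leaves only a short reading frame at the start of the message. Ribosomes that finish a short frame can resume scanning and initiate again, which also helps the transcript escape nonsense-mediated decay. Exon 4 offers methionines near codons 70 and 120. Starting at either would give roughly 93–96% of the protein, including the BCL6-binding region and the C-terminal region that binds its Polycomb partners. The amount made cannot be predicted, but even partial expression could let embryos develop normally that would otherwise be malformed or dead. Southern blotting and excision PCR confirm only the DNA change, so neither would reveal this.

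Before scoring ten litters, blot excised male cells with a C-terminal BCOR antibody, resolving the gel well enough to detect a slightly smaller band. If protein persists, report the result as specific to the exon 3 deletion, and estimate the null fraction with an allele that removes essential downstream sequence.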